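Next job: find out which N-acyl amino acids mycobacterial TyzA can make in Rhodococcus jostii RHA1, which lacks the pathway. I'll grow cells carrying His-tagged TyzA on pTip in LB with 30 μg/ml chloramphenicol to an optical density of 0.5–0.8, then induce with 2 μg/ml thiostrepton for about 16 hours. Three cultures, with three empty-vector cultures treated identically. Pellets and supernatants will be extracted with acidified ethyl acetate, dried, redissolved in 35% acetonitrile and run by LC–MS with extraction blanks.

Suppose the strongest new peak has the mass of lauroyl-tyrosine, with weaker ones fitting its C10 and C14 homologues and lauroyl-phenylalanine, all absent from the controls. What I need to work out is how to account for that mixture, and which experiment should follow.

Your empty-vector cultures share the medium, chloramphenicol, thiostrepton and extraction, so those are poor explanations for the new peaks. They don't share the burden of making an extra protein, which could in principle wake up a host activity. But that would have to produce a coherent family of acyl amino acids from an undetectable baseline, and direct synthesis by the acyltransferase you added is much more likely.

The comparison among peaks is less well matched, because recovery and ionization don't cancel between different compounds. Longer chains may redissolve less well in 35% acetonitrile, and phenylalanine and tyrosine derivatives will respond differently in the source. Differences of a few fold are plausible. They could reorder peaks of similar size or underrepresent long-chain products, but they would not create the family.

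The enzyme also isn't offered its substrates equally, since the products reflect the host's acyl donor and amino acid pools as well as its own preferences. Rhodococcus lipids are dominated by chains of around C16 to C18, so a series centred on C12 suggests real selection by TyzA, although the accessible thioester pool need not mirror bulk lipid.

I would read the mixture as TyzA being an N-acyltransferase with somewhat relaxed specificity, most likely favouring a lauroyl donor and tyrosine while accepting neighbouring chain lengths and phenylalanine. Confirm the assignments by MS/MS and co-elution with authentic standards, and spike those standards into control cultures before extraction if you want amounts. The experiment to follow is to purify the His-tagged enzyme and assay it with defined substrates, testing C8 to C16 acyl-CoAs against tyrosine, then tyrosine, phenylalanine and other amino acids against lauroyl-CoA. Measure CoA release, verify products by LC–MS, and compare apparent kcat/Km values. That will establish direct catalysis and separate the enzyme's preference from the host's supply.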